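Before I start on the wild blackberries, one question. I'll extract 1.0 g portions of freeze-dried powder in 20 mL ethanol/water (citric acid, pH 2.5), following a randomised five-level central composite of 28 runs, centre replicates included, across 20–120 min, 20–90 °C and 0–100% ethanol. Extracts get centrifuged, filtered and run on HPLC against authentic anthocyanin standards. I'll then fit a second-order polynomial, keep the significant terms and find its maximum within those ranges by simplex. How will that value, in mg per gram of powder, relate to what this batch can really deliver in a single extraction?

It should be close to the best a single extraction can deliver under those conditions, as a rough estimate within 10%. Could a quadratic be too crude over such wide ranges? It would miss a narrow peak, but I wouldn't expect one here. Yield usually has a broad hump at intermediate ethanol, levels off with time, and falls gradually with prolonged heating, which your acidic solvent helps limit. On so flat a top, slightly misplacing the optimum costs little, and five levels plus centre replicates will show any serious lack of fit. Go ahead, and expect the usual confirmation extraction at the chosen settings to land near the prediction.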